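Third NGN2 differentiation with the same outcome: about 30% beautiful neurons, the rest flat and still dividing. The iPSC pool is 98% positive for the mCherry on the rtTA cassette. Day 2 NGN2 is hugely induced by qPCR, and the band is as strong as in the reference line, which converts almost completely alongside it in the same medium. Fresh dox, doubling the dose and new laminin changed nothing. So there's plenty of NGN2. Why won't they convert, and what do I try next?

Most likely only about 30% of cells make enough NGN2. Blots and qPCR average the pool, so high expressers can hide negatives, and mCherry only reports the rtTA cassette.

1. Stain for NGN2 at 24 to 48 hours beside the reference line.
2. If it's patchy, the NGN2 cassette is missing or silenced. Select for its marker if available (typically puromycin, about 1 µg/ml, days 1 to 3). For a lasting fix, screen clones for uniform induction or target AAVS1 or CLYBL.
3. If it's uniform, check OCT4 and karyotype in the starting cells, replate as sparse single cells, and add dual SMAD and WNT inhibition.

Meanwhile, 2 µM Ara-C for two days from about day 4 should clear dividing cells.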